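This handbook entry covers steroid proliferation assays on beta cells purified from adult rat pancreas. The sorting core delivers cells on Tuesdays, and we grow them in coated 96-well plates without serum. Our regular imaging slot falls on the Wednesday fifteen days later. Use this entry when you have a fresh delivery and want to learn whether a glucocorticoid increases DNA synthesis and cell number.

1. **Put the first dose on the calendar before anything else.** Plan it for the day after seeding, and never later than Friday, day 3. By the following Monday, cells can have lost their glucocorticoid response although nearly all remain alive. Letting them settle for a week risks a false negative.

2. **Plate on 804G matrix.** Use Ham's F10 with 10 mM glucose, 2 mM glutamine, 0.5% lipid-rich albumin and 50 µM IBMX. The IBMX supports survival.

3. **Count and dose on day 1.** Record baseline live cells so that growth can be measured. Add test steroid, vehicle or the positive control, 0.1–1 µM 6α-methylprednisolone.

4. **Replace medium and compound every third day.** Sustained exposure keeps bringing cells into cycle for about two weeks, so our late slot simply calls for longer treatment.

5. **Give 10 µM EdU on days 12–15.** For shorter runs, begin the final 72-hour pulse at least two days after first dosing, because the earliest cells need about three days to reach S phase.

6. **Count entire parallel wells with Hoechst and propidium iodide.** Express live cells relative to both vehicle and baseline, since labeling can rise without population growth. Expect no gain on day 6 and about half again as many cells by days 12–15.

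7. **Look up the first-dose day before calling anything inactive.** If it was late, record the day and mark the negative as inconclusive owing to possible loss of responsiveness. More wells or a longer pulse will not rescue it.

8. **Resolve such negatives with paired starts.** Split each preparation between day 1 and delayed dosing, match exposure and labeling lengths, and give each arm vehicle wells of the same age. If only the early arm responds, timing is responsible. If neither does, examine dose, glucose and EdU detection.

This window has thin support and no known mechanism, and days 4 and 5 are untested. Compare start days before applying it to other mitogens, media, human cells or intact islets.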